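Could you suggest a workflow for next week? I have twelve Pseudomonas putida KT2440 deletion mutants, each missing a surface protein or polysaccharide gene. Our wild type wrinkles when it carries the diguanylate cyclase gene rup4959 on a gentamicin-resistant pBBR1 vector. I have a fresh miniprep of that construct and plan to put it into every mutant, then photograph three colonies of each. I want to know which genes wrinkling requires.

Put that miniprep into an E. coli donor and deliver it by triparental mating. Electroporation reportedly rearranged pBBR1-rup4959 plasmids, whereas conjugation did not. A damaged copy can still confer resistance and pass colony PCR, so a dispensable gene could look essential for wrinkling. The evidence comes from one laboratory, and the frequency is unknown.

1. Mix 0.75 mL each of overnight recipient, donor and pRK600 helper cultures. Include wild-type and empty-vector matings.
2. Pellet, rinse and resuspend in 50 µL LB. Incubate on a 0.45 µm filter on plain LB agar overnight at 30°C.
3. Resuspend in 10 mL M9 buffer. Plate dilutions on LB with 100 µg/mL nitrofurantoin and 50 µg/mL gentamicin, confirming that no parent grows alone.
4. Streak at least 50 exconjugants per mutant, since three could miss a second morphology. Score under a stereomicroscope after 48 hours at 30°C.

For smooth mutants, compare the recovered plasmid with your original by digestion or sequencing. Cure them, mate again and score another 50. If smoothness persists, complement the deletion before crediting the gene.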